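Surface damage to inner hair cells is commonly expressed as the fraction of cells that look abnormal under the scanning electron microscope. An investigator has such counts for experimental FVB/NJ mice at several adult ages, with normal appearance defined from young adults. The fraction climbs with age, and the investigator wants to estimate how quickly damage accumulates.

A cell enters the count either because it is damaged or because it is healthy but unlike the reference. If d is the damaged fraction, s the chance of flagging a damaged cell, and f the chance of flagging a healthy one, the observed fraction is

p = sd + f(1 − d).

Reading p as damage requires f to stay near zero. Yet wild-type FVB/NJ cuticular plates can become larger and knobbed by roughly four months, even with good hearing. Under young criteria, f rises, and p can climb without any new damage.

To lower f, set criteria from wild types at each age, matching background, cochlear position, and viewing angle. Record area and knobs separately. Broader criteria may also lower s, because pathological swelling can resemble normal enlargement. Ambiguous cells therefore need transmission electron microscopy of radial sections, where homogeneous dense plates indicate normality and discontinuous or displaced plates indicate pathology. Then recount at every age.

Measure f in your own controls, since evidence for this change comes from just one colony.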